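Read hastily, a spraying experiment would tell you that the plant hormone JA-Ile is inactive. Sprayed on sterile Arabidopsis that lack it, it can fail to restore fertility, possibly because it never reaches the anthers inside closed buds. Whenever something must pass through a covering, no response may simply mean no delivery.

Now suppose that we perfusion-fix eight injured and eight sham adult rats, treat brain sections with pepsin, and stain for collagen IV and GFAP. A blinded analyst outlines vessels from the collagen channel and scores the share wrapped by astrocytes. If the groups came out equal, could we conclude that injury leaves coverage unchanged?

Notice that we find our objects by a marker lying beneath the very wrapping we want to measure. If wrapping hinders detection, the best-wrapped objects vanish. Think of the antibody as the spray, collagen as the anther, and astrocytes as the bud.

That explanation remains untested, but the pattern is real: in healthy and injured rats alike, heavily GFAP-wrapped segments often stain faintly or not at all for collagen IV, despite pepsin. Both estimates will tend to be low, perhaps unequally, so a true difference could disappear. Our conclusion holds only for collagen-positive segments.

To go further, build the vessel surface from an independent label, such as a cold-perfused fluorescent dextran–acrylamide cast. Verify in both groups that it is unbroken and leaves GFAP staining intact, because in mouse brain tomato lectin can label incompletely and fluorescent gelatin can shrink the GFAP-positive area.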